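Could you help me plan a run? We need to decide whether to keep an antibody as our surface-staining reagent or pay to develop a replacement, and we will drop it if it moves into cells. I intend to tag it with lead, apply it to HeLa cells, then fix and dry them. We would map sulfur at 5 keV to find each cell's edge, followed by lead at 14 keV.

You could end up discarding a good antibody. Fixed, dried cells can appear to shrink during 5 keV mapping, so surface lead recorded later might land inside your outline.

Swap the scans. Taking lead first is workable, though nothing yet establishes that it performs better. As labs report different outcomes, photograph some scanned and some unexposed cells on your stage, before and after mapping, and compare their sizes. Even a final outline can contract, making internal antibody look superficial. Run 14 keV first, and judge the reagent on cells whose size stays steady.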